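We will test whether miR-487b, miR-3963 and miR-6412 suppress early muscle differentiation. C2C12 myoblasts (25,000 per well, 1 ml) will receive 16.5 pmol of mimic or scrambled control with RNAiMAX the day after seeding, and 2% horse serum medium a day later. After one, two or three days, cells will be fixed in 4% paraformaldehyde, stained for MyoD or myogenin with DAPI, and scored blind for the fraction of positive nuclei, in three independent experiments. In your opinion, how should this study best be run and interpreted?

Fewer myogenin-positive nuclei with a mimic than with scrambled control would indicate suppressed early differentiation. A parallel fall in MyoD would suggest action at or upstream of MyoD, while unchanged MyoD would point downstream.

Could transfection itself move these factors out of the nucleus and distort the counts? Both are strongly nuclear, and staining comes at least two days after a modest dose of about 16.5 nM. The scrambled control receives the same lipid and RNA load, so any general shift would be shared and would not create a mimic-specific deficit.

The straightforward reading holds. Run the study as planned, with one staining threshold across groups, and compare each mimic with its same-day control, using the three experiments as replicates.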